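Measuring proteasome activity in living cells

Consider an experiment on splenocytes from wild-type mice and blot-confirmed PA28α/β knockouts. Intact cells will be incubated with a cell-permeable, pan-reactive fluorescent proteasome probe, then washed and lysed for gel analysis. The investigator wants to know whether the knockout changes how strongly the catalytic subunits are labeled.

The usual approach is to compare activity signals directly, which becomes unreliable when a normal signal is taken as proof that a protein is present. In glycerol gradient fractions from mouse bone marrow macrophages, for example, Suc-LLVY-AMC cleavage hardly responds to constitutive PA28 loss. The response to LMP7 loss varies among laboratories. Anyone checking for those proteins needs blots and a local test of both knockouts.

Here, however, labeling takes place inside intact splenocytes, where PA28 knockout does lower the signal from a pan-reactive probe. PA28 status is also already known, so the probe is being asked only to report labeling.

Incubate equal numbers of viable cells with the same probe concentration for the same time. Include an inhibitor-pretreated sample to define background. Load equal protein, scan below detector saturation, and normalize the background-subtracted proteasome bands to total protein. Repeat with cells from independent mice.

Divide the knockout signal by the wild-type signal, and interpret a reproducible decrease as reduced proteasome labeling in cells lacking PA28.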